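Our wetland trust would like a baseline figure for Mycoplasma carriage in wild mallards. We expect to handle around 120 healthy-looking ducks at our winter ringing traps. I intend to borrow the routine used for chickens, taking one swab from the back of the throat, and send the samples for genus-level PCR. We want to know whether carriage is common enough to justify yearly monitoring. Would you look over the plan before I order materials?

I would not commit to the throat yet. In outwardly healthy white-fronted and taiga bean geese sampled after hunting, throat swabs miss nearly all the carriers detected at the cloaca, presumably because their mycoplasmas live mainly in the cloaca and reproductive tract. Should mallards share that pattern, you would cancel monitoring on the strength of a falsely low figure. Live ducks could behave differently, though, so let your own birds choose the site.

Take separate throat and cloacal swabs from the first 15–20 mallards. Ask the laboratory to run the same genus-specific 16S rRNA PCR on each, with positive controls, negative controls and extraction blanks. Count the ducks positive only at the cloaca and those positive only at the throat.

If cloacal swabs find carriers and throat swabs contribute few or no others, finish the winter with cloacal swabs. If not, keep taking both and count a duck as positive when either swab is. Present the baseline as detected carriage. Order two swabs per duck, and have the first batch tested promptly.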